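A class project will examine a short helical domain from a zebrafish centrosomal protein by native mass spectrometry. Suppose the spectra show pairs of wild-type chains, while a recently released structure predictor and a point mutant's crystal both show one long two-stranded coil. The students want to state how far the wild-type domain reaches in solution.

Do the spectra confirm the reach?

No. Straight and doubled-back chains have identical masses.

Why question two agreeing models?

In human TEX12's core, mutant crystals and AlphaFold2 multimer agree yet give up to double the wild-type solution length. That isn't established for this domain or predictor, but the same error would inflate the reach.

What should the students do?

Run size-exclusion-coupled small-angle X-ray scattering on the wild type. Compare maximum length, cross-sectional thickness and the full curve with the model, and report the measured length.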